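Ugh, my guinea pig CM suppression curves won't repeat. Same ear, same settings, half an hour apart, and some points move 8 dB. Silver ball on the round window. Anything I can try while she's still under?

My best bet is fluid collecting around the ball and shunting the signal. Try these in order:

1. Wick the niche with a paper point, avoiding the membrane, and reseat the ball gently. If the probe-alone CM recovers, that was it. Rapid refilling suggests a perilymph leak.
2. Recheck both tones in the canal, then reseal and recalibrate if they've moved.
3. Check her breathing, hold her near 38 °C and keep the head warm. A CAP threshold rise over 10 dB that persists suggests cochlear deterioration.
4. Average longer at points within 15 dB of the noise, especially near notches.

Then rerun a few points twice, normalizing each to an interleaved probe-alone measurement. If they agree within about 2 dB, carry on that way.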